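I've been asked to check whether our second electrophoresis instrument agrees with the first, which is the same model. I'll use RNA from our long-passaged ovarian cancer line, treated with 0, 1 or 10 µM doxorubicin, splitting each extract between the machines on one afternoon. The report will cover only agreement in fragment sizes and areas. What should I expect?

Relying on one old line gives me pause, since whatever a stock has collected over the years can be mistaken for the treatment's doing. Clean cells typically give smeared rRNA after doxorubicin, but Mycoplasma can change that to a few sharp bands. If I were explaining such bands, I'd need a PCR test first.

For infection to mislead me, though, I'd have to attribute the pattern to something, or compare different cultures. Here both machines read the same extract. Infection might well alter its contents, but would alter both aliquots equally.

I expect matching traces, smeared or banded, if the instruments agree. I'll mix each extract, divide it, keep the aliquots on ice, and compare the paired runs using identical integration boundaries.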